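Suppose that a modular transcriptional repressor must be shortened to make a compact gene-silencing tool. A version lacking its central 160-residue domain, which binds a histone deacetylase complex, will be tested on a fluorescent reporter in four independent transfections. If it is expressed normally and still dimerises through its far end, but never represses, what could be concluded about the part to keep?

The inference runs from a large missing piece to the location of a missing function. Yet an excision also changes the surroundings of everything that borders it, and may alter where the molecule goes. An element can therefore be present and unable to act. A change of conformation is one possible reason, and how often this happens is unclear.

Here the silencing element might lie beside the central domain. Four transfections would establish reproducibility, and dimerisation would vouch for the far end, but neither examines that border. The designer could keep 160 unnecessary residues, discard the useful ones, and credit a deacetylase that contributes nothing.

The only conclusion available is that this mutant is inactive, because a large deletion can extinguish activity housed in an untouched flank. To choose what to keep, make nested truncations from both ends, recruit them to the reporter, and see whether any lacking the domain still represses. Alongside these, scan the domain and both flanks with contiguous deletions of 10 to 25 residues. A hit inside the domain supports the original assignment. Hits confined to a flank that also works alone move the assignment there. Follow each hit with same-length scrambled replacements, judging each activity separately, since one that survives probably needs just the spacing. Keep the smallest active fragment once it is shown to contain the required segment and retain the original specificity.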